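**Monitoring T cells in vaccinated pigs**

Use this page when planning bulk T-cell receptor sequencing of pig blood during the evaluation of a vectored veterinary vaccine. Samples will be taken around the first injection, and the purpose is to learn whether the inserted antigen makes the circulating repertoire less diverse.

Include matched empty-vector pigs. In mice, empty lentiviral vector reduces blood diversity about tenfold, much like vaccine, so check your platform for the same behaviour.

1. Sequence a few pigs each given vaccine, empty vector or buffer, at baseline and around day twelve. Buffer exposes handling or library effects, and a vaccine-only decline supports an antigen effect.
2. If both vector groups decline, compare the combined share of clonotypes above 1% and individual β-chain segments, because these distinguish the groups in mice.
3. Assign to the antigen only what exceeds the empty-vector change.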